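HL60 leukaemia cells maturing into granulocytes display CD11b on their surface. With the inhibitor L-778,123, little appears, probably because delivery requires the lipid-modified proteins that the drug affects. Maturation looks blocked, although its gene programme continues.

Similarly, the nuclear import inhibitor importazole can deplete a plasmid-expressed protein throughout the cell, possibly by hindering its production. Loss from the nucleus then overstates the import block. Both assays assume that a step between the event and its readout is indifferent to treatment.

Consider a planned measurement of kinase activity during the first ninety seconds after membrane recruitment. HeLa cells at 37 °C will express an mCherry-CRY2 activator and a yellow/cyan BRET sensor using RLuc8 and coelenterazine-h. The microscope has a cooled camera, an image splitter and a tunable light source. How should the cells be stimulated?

Any stimulus will also reach the reaction that reports its effect, and interference there would be credited to the pathway. Illumination takes the place of the inhibitors, and light production that of marker delivery or protein synthesis. The natural choice, near CRY2's 450 nm absorption peak, risks overstating early activation.

That direction is an empirical fact. A few seconds near 440 nm can depress RLuc8/coelenterazine-h emission for up to about two minutes, possibly through excitation of the substrate, and the ratio rises. If cyan alone fell by 10%, the ratio would be multiplied by 1/0.9, giving an apparent 11% response inside the intended window.

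Stimulate off the peak, with a single 100 ms pulse at 490 nm, filtered to exclude 440 nm. Begin around 55 µW/cm² and find the lowest dose that reliably recruits mCherry. Finally, verify that this pulse leaves the ratio unchanged in substrate-loaded cells expressing only the sensor.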